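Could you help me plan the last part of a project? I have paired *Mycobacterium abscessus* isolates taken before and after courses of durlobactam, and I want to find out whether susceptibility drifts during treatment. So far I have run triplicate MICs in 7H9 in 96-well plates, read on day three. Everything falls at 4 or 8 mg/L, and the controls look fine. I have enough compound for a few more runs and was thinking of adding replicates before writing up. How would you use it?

Spend the remaining compound on agar dilution of the same pairs. Your present values fit both unchanged susceptibility and substantial resistance. When PonA1 is lost, the agar MIC can increase more than sixteenfold although broth moves by one dilution at most. Other resistant mutants can be hidden too. Extra replicates would only measure that small broth difference more precisely.

Start with Middlebrook 7H10 agar in 48-well plates. Include wells with no durlobactam and a doubling series running from about 1 mg/L to 128 mg/L or beyond. Reserve enough drug for a second run.

Decide now how you will score haze and isolated colonies, and check your endpoint and temperature with a susceptible reference. A sensible choice is 37 °C, and the type strain ought to come out at approximately 8 mg/L.

Standardize each suspension to an OD600 of 0.05 and pipette 15 µL onto each well, keeping the before isolate, after isolate and reference in the same batch. On day five, confirm that the drug-free wells grew and take the lowest concentration that prevents visible growth as the MIC.

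For each pair, compute the after MIC divided by the before MIC, using agar values for both. Describe a reproducible rise of fourfold or greater as reduced susceptibility, making clear that this is not a clinical breakpoint.

Have those pairs sequenced to verify that they are the same strain, and examine *ponA1* for disruption. An undamaged gene leaves other mechanisms open. For any pair you cannot retest, write that resistance was not excluded.

Finally, show both formats in your paper. The discrepancy is known from laboratory mutants of a single strain, and its cause is unclear, since medium and incubation time differ as well as surface growth. Your pairs will help check whether it extends further. Avoid drawing conclusions about β-lactam combinations or treatment success, and keep using broth for your other antibiotics.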